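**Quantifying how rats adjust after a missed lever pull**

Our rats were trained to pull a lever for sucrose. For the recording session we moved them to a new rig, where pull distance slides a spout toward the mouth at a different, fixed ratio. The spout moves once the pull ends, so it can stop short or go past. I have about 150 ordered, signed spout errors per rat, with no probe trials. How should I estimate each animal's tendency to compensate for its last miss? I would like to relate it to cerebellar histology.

**Accepted answer:** Your rats knew how to pull, but they still had to learn the new ratio. That phase produces a run of big errors of one sign, which lowers a session-wide slope estimate of compensation. You could end up correlating histology with how badly the old rig prepared each rat.

Let every animal's data set its own cutoff. Run an intercept-only bisquare regression on the final ten errors, and save the width of the intercept's 95% confidence interval. Extend backward by one pull, refit, and continue through the entire session. Treat the stretch with the smallest width as steady state. Using those pulls alone, robustly regress next-minus-current error on current error, including an intercept. The negated slope is your rate, to be reported with its interval and pull numbers.

Inspect each stretch, because a rat that never stabilized still gets one. It should be reasonably long, trendless and centred near zero. The rule's backing is mostly simulated, so verify that a later cutoff agrees. Compare against shuffled errors too, as pure independent noise yields about one.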